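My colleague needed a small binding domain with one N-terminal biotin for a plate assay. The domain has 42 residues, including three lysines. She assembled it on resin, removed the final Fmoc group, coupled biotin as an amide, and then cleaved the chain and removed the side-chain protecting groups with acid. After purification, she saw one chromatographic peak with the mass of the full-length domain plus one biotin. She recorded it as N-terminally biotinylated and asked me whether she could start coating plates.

Check what else could react when the label went on. In this preparation, the reactive side chains were still protected, leaving the terminal amine as the available partner. Her assignment is sound, and she can go ahead.

A mass showing one addition deserves more suspicion when an unprotected protein is labeled in solution. There, placement depends on how that reagent behaves with that protein. Even a 2-pyridinecarboxaldehyde, chosen for its N-terminal preference, can leave lasting adducts elsewhere, and its intended adduct can come off during storage. That situation calls for trying several reagents on each protein and mapping the site if multiple additions survive dialysis.

Here, the order of synthesis fixed the position. The lysines were exposed only after the coupling was over, and the amide linkage is stable in ordinary assay buffers. Comparing reagents or mapping a digest would not change the decision.

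She should file the chromatogram and spectrum as the usual evidence of purity and identity, measure the concentration, and coat her streptavidin plates with the normal blank and binding controls.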